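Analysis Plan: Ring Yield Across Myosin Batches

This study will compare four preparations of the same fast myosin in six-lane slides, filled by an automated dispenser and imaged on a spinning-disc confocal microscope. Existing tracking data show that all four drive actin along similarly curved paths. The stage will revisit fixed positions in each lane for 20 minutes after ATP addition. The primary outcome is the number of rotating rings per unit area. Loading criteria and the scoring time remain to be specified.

Lanes will be loaded to about 15 filaments/µm², near the threshold for collective movement, and scored once ten minutes have elapsed. Density will be estimated as tracer count divided by the product of imaged area and tracer fraction. Overloaded lanes will be repeated with less actin. Maximising coverage could make a good batch look poor, because even subsaturating excess postpones and reduces ring formation, probably by maintaining streams along the filling direction. Later scoring would not fully correct this. As the optimum is only loosely established, pilot lanes will bracket the target.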